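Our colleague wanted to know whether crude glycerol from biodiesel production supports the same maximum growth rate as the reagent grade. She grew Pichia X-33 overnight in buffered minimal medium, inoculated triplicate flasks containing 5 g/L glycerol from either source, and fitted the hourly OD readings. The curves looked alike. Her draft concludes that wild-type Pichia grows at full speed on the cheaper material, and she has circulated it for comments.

The conclusion is premature, because a shared histidine bottleneck could hide a difference between the feedstocks. X-33 carries the faulty His4 variant C557G and grows slowly unless histidine is supplied.

She should repeat both the overnights and the flasks with 40 and 80 mg/L L-histidine, fitting ln(OD) against time during exponential growth. The glycerols can be compared once doubling the supplement brings no further gain.

Any claim about the wild type calls for Y-11430 (CBS7435). Whatever its catalog description, X-33 retains upwards of 70 additional mutations from GS115.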